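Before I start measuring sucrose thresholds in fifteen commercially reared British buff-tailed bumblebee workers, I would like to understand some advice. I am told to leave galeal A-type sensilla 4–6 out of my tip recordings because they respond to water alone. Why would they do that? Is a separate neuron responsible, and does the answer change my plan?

Sensilla 4–6 do fire more to water than 1–3, but the cause is unsettled. It could be a water-sensitive neuron, which rising osmolarity would typically inhibit, or the sugar neuron itself, in which case exclusion could discard more excitable cells. In practice, sorting does not separate the spikes. Constant subtraction is unsafe because some sugars, including lactose, shut the water firing down.

Either explanation leaves less confusing background in sensilla 1–3. Use those in all fifteen bees, test every sucrose concentration against water, and report the lowest that significantly exceeds it.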